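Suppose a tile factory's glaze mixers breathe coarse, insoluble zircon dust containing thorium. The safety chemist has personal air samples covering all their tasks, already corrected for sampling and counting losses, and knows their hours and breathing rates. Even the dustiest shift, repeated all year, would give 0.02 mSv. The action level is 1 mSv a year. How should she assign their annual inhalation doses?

**1. When can air records mislead?**

In workers inhaling coarse, insoluble thorium-bearing dust, bioassay can imply several times the intake assigned from group air samples. Which estimate is right is unsettled, so cross-check when doses approach several mSv a year and detection is feasible.

**2. Does that matter here?**

No. Even five times the worst case is 0.1 mSv, a tenth of the action level.

**3. How should she proceed?**

She should multiply the group's arithmetic mean activity concentration by breathing rate, annual hours and dose coefficient, and record that dose without bioassay.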